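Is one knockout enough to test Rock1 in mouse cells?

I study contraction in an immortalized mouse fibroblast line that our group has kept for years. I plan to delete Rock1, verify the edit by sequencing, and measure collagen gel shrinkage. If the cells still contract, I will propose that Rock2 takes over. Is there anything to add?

Best answer: Measure Rock1 and Rock2 in your starting culture by RT-PCR and western blot, beside mouse cells known to express both. Cultured lines can lack an expected protein. Human HAP1 cells can lack FASTKD2, for instance, although labs get different results, which is why your own flask needs checking.

Without Rock1 expression, your edit removes nothing. Without Rock2, it leaves neither kinase. Extra clones would inherit either problem, so change lines if one is missing. After editing, blot both again, because a rise or fall in ROCK2 would change what the contraction assay means.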